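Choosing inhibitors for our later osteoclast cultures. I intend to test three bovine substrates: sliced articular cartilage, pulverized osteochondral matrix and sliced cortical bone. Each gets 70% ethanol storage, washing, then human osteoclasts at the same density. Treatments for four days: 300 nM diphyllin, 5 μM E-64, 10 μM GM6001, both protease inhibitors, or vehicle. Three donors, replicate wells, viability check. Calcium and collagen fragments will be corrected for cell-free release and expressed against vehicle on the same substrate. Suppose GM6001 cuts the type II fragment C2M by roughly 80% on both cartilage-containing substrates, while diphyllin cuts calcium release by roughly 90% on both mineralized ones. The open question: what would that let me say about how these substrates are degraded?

Pulverizing does more than make the osteochondral matrix easy to dispense. It increases surface area, exposes collagen and changes the surfaces on which osteoclasts seal, so absolute release cannot be compared between substrates. To explain the inhibitor pattern, however, crushing would have to create a dependence that is absent from slices. Here, each effect appears in both a sliced and a pulverized preparation, measured against its own vehicle. Preparation is therefore an unlikely explanation.

Ethanol storage kills resident cells and may alter some matrix proteins, but it leaves mineral and fibrillar collagen largely intact. Washing removes the solvent, and cell-free correction accounts for passive calcium exchange and spontaneous fragment release. The inhibitors could also have side effects. GM6001 binds metals, but 10 μM is negligible against millimolar calcium, while diphyllin toxicity large enough to explain a 90% fall should appear in the viability check. Vehicle effects are matched. None of these is likely to produce the stated pattern.

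The readout does set a limit. C2M is a fragment generated by matrix metalloproteinases (MMPs), so its suppression establishes dependence for that cleavage route, without measuring all type II collagen loss. Cathepsin cleavage could yield fragments that the assay misses, and a weak E-64 effect on C2M would not exclude it.

The results would support the conclusion that osteoclast-driven type II collagen breakdown, as reported by C2M, is largely MMP-dependent in both articular cartilage and osteochondral matrix. Mineral dissolution in both osteochondral matrix and cortical bone would depend largely on V-ATPase acidification. Calcium from the mixed matrix cannot be assigned specifically to its bone or calcified cartilage, and these two results do not identify a particular MMP or settle the role of cysteine proteases. For the later cultures, GM6001 is a sound choice for suppressing C2M release and diphyllin for suppressing demineralization, with the E-64 and combination arms showing what cysteine proteases add.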